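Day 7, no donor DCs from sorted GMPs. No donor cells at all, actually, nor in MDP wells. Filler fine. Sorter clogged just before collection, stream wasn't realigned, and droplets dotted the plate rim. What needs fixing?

The sort deposition needs fixing. The clog almost certainly shifted the side stream, so your cells missed the wells. Droplets on the rim, healthy filler and the loss of both populations all fit, and the result says nothing about DC potential.

1. Clear or replace the nozzle, let the stream stabilise and redo the drop delay. Do this after every clog, since a wrong delay can deliver empty drops even with good aim.
2. Test sort onto the lid or a sealed plate, checking that drops land centrally over the corner and middle wells.
3. Sort 20 to 50 beads or cells into a few flat-bottom wells and count them under the microscope. This is the quickest proof of delivery.
4. Filter the sample through 35 to 40 µm mesh just before sorting, keep it dilute in buffer with 1 to 2 mM EDTA, and use a 100 µm nozzle.
5. Collect into 100 to 200 µL of medium, spin briefly and check a spare well for donor cells by flow that day, alongside donor marrow as a staining control.

If plate deposition stays unreliable and you don't need single cells, sort into tubes containing medium with serum, count the cells and pipette them onto the filler.

If these are mouse cells in GM-CSF, keep feeding some GMP wells in the repeat and check them around days 16 to 21. Their DCs tend to peak after the second week, so expect donor cells but few DCs at day 7.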